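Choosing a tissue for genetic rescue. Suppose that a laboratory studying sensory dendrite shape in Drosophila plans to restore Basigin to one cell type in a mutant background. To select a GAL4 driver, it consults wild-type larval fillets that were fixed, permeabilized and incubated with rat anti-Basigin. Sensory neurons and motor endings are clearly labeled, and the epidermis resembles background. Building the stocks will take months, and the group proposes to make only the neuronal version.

Repeat the expression survey with antibody applied before fixation, and choose drivers afterward. A positive control in one tissue does not establish detection in another. Prior fixation can abolish epidermal Basigin staining while sparing neurons and motor endings, so the present images give no grounds for dropping an epidermal rescue.

Living fillets are bathed for 15 minutes at room temperature in primary, diluted initially 1:100 in detergent-free saline. They receive three 3-minute PBS rinses, followed directly by 18 minutes in 4% paraformaldehyde. Subsequent blocking, antibody and wash buffers contain Tween-20, provisionally 0.3%, which this antibody reportedly needs instead of Triton X-100. The detergent change is insufficient without the change in order.

Fixed-first and no-primary specimens, imaged identically, provide the comparison. Label is expected at epidermal cell boundaries and beside some dendrite segments. Because the evidence is qualitative and live antibody binding may cluster proteins, the pattern should be confirmed with GFP traps. If both tissues carry Basigin, both rescue stocks should be built, since expression alone cannot identify where it acts.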